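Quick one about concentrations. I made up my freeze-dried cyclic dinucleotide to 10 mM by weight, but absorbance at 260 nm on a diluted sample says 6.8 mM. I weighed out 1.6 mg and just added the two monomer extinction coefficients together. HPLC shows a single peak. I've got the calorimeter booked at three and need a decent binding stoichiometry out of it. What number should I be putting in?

Put in 6.8 mM. Freeze-dried nucleotides carry water, counterions and salt that HPLC won't show, and 1.6 mg is hard to weigh accurately, so that shortfall is ordinary.

Base stacking makes the summed coefficients a little high, so the true concentration may be nearer 7.5 mM. If you can find a published coefficient for your compound, recalculate with that. Otherwise, with the dinucleotide in the syringe, your stoichiometry may read about 10% low, which still distinguishes one ligand per dimer from two.

Before three, read two fresh 1:400 dilutions against buffer in a 1 cm cell, and check your protein at 280 nm, since its concentration matters just as much. Save some stock, because you can measure it after nuclease P1 digestion removes the stacking and refit later.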